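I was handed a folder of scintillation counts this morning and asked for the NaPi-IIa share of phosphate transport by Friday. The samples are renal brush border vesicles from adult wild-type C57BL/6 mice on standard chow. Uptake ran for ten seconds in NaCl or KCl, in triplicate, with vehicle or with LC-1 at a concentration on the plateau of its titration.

Can I credit everything LC-1 removes to NaPi-IIa? It also inhibits NaPi-IIb and NaPi-IIc, which inflates the answer wherever they carry appreciable uptake, as in human kidney. There I would need a selective blocker like BAY-767. But these vesicles come from normal adult mice, in which those two carry almost none, so the ordinary calculation holds.

I'll subtract KCl from NaCl uptake to obtain V for vehicle and P for LC-1, then report 100 × (V − P)/V for each mouse as its NaPi-IIa share. The folder has everything I need.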